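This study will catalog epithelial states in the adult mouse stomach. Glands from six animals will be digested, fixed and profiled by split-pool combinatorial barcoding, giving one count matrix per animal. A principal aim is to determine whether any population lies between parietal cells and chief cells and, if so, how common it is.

Any cluster expressing both programs will be treated as suspected doublets. The kit's collision rate describes separate cells receiving identical barcodes by chance, whereas undigested neighbors travel together through every round. Attachment can raise estimated doublet rates in epithelia to around 30%.

Before integration, we will cluster each animal separately, score cell cycle and retain proliferating populations. We will construct a synthetic doublet by averaging the mean normalized parietal and chief profiles. A mixed cluster will be excluded as putative doublets only if it meets four conditions.

1. Its mean correlates with the synthetic profile at 0.99 or above, exceeding its correlation with either parent.
2. Its UMI and gene counts exceed those of both parents.
3. No markers distinguish it from both.
4. DoubletFinder calls concentrate within it, using a 20% expected rate, pN = 0.25 and a per-sample pK sweep.

Screening will be repeated at 10% after merging. Because these thresholds are provisional, any claimed intermediate will require in situ confirmation within individual cells.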